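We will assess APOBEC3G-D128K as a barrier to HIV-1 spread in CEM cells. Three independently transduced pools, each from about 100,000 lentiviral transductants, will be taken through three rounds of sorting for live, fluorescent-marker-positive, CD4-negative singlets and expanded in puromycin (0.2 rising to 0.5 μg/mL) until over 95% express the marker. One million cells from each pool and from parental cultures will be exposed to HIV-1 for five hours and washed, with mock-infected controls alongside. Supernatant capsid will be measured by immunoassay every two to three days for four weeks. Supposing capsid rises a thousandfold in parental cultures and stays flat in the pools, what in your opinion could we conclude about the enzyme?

Let's start with what the virus needs to enter a CEM cell: CD4 and a coreceptor. Our parental cultures have CD4, but we have sorted the pools three times for cells that lack it.

Could that selection alone explain the protection? Accidental enrichment of resistant variants would ordinarily be a small worry with 100,000 founders per pool. Here we select directly for loss of the receptor. Three rounds should strongly enrich stable CD4-low or CD4-negative variants, and puromycin does nothing to restore CD4. Expression might rebound if the gate caught only transiently dim cells, but we cannot assume so. Losing entry is easily enough to turn a thousandfold rise into a flat line, and all three pools share the same bias.

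The enzyme acts later. It is packaged into progeny virions and damages their genomes in the next cell. If the first infection never happens, it is never tested, and supernatant capsid cannot reliably separate these explanations.

So we could conclude that the pools do not support spread, but nothing about whether APOBEC3G-D128K is responsible. They would probably stay flat without it. We should rederive them by sorting marker-positive, CD4-positive cells, confirm that CD4 and CXCR4 match parental levels, and process marker-only controls identically. Normal single-round infection, followed by reduced progeny infectivity and G-to-A hypermutation, would then tie protection to the enzyme.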